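Antifungal susceptibility testing is meant to identify compounds worth pursuing. It is normally done in air, where an inhibitor of fatty acid synthesis can seem powerless against the yeast Cryptococcus. At the carbon dioxide level of tissue, the same compound stops growth, possibly because the gas alters the yeast's membrane.

Similarly, a few weeks of cold and short days may produce no hibernation in well-fed Syrian hamsters. Reduce their food gradually after cold acclimation, and they begin much sooner, because scarcity is a strong trigger.

In each case, "no effect" holds only while a second condition is missing.

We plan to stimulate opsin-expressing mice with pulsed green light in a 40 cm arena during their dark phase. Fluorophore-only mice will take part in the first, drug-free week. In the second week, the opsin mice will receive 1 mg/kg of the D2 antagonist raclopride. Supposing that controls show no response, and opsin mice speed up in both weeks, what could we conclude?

The negative control is being carried into a condition it never sampled, where a previously silent factor may act. Light delivery corresponds to the antifungal or the winter cues, and raclopride to the carbon dioxide or hunger. Here, however, the overlooked effect is unwanted, so it must be measured and subtracted.

Raclopride-treated mice can move more during illumination without any opsin, enough to pass for a real response. Flashes may rouse them, although this is untested and the evidence covers one setup. Reading the result as D2 independence could therefore mistake an artefact for an unblocked circuit. To reach a conclusion:

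1. Test both groups under vehicle and raclopride, matching light power, prior exposure and the off, on, off sequence.
2. Calculate light-on minus baseline distance per minute.
3. Subtract the control change from the opsin change within each treatment. Claim survival only if the difference under raclopride is reliably positive.
4. If drugged controls are unavailable, report that locomotion rose and that a nonspecific light response cannot be excluded.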